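## When the label misses the main band

When validating a weak RNA interactome hit by crosslinking, immunoprecipitation and 5′ radiolabeling, you usually expect label at or just above the tagged protein's main band and blame contaminants for signal elsewhere. However, the main band can be blank while a minor, tag-reactive form carries the label.

This holds for the FLAG-tagged fission yeast cyclophilin Cyp4 with 4-thiouracil and 365 nm crosslinking, where the labeled form migrates more slowly. The evidence is unquantified gels of one protein, so its generality isn't established. The slower band also appears without UV, unlabeled, which argues against crosslinked RNA alone causing the shift. Binding by only a minor form may explain Cyp4's weak capture, although the band could be an SDS-stable complex with an RNA-binding partner.

## Scoring each species

Probe the radioactive membrane for the tag, with untagged and no-UV controls, and judge each species separately. Convincing label sits at or just above a tag-reactive band and is missing from both controls. If that band is the main one, the usual reading still applies. Judge abundance in no-UV input, because immunoprecipitation enriches Cyp4's slower form and crosslinking appears to stabilize it.

Presence without UV doesn't show that a form existed in cells, because those samples also undergo lysis. Before reporting a subpopulation, especially a faster-migrating one, exclude cleavage after lysis. Compare cells lysed directly in denaturant with a lysate time course. If the band grows in the lysate, try protease inhibitors or tagging the other end. With Arabidopsis ECT2, fragments generated in the lysate carry most of the label.

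Radioactivity also reflects labeling efficiency, so a blank main band may still bind RNA. Full-length ECT2 barely labels, possibly because the kinase reaches its RNA poorly, yet its gel region yields iCLIP reads.

## Deciding what to report

To connect a minor form to the interactome signal, repeat the assay in a mutant or condition that raises the protein's enrichment. Look for the form's input level and its label to rise together, as they do for Cyp4 in the mtl1-1 helicase mutant. This link is a correlation, since RNA availability may change too.

If the label matches no tag-reactive species, repurify under denaturing conditions to test for a co-purifying protein. If the labeled form accumulates in the lysate, treat it as a probable handling artifact and keep the protein as a candidate binder. If it is tag-reactive, labeled only after UV and present on direct denaturing lysis, keep the hit, report a candidate RNA-binding subpopulation without calling the main form inactive, and identify the species.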